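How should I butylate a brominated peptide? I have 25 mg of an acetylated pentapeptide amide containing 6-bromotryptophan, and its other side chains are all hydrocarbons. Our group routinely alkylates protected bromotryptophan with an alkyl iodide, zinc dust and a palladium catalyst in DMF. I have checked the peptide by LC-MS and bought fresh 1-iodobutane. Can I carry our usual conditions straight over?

Change the solvent first. Hydrophobic pentapeptides can dissolve poorly in neat DMF, and this Negishi coupling then tends to stall and replace bromine with hydrogen. Heat and extra reagents are unreliable remedies. DMSO dissolves such peptides and the reaction tolerates it, but it works better as the smaller share of a mixture than alone.

Try a little peptide in anhydrous 3:2 DMF/DMSO at your reaction concentration. If it dissolves, prepare the reaction solution and degas it with argon for 30 minutes. Put acid-washed, dried zinc (4.4 equivalents) and Pd(amphos)2Cl2 (10 mol%) under argon, then add solvent, iodobutane (four to five equivalents) and the peptide. Purge, seal and stir hard at 40 °C for 24–48 hours.

At 220 nm, integrate the product, the bromide and the debrominated peptide, which is 78 Da below the bromine-79 starting mass. Aim for 80–90% product with under 10% debromination before you centrifuge and purify by HPLC.

The ratio has little testing behind it, so run a small 3:1 reaction alongside if you can spare the material.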